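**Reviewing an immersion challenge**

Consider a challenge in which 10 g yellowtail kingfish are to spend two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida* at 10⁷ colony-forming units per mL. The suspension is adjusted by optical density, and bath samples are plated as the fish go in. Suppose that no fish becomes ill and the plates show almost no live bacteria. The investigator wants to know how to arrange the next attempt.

Correct the inoculum, and repeat the bath with the fish handled as before. Optical density registers dead cells as well as living ones, so check the viability of the culture, the dilution arithmetic and the handling of the suspension. Plate the new bath to confirm what it delivers.

A different problem arises when small kingfish really do receive 10⁴ to 10⁷ colony-forming units per mL for two minutes. Some die, but survival is relatively high and bears no consistent relation to dose, because the organism has difficulty crossing skin and mucus. The remedy in that case is an ethically approved 1–2 mm tail cut under anesthesia, followed by titration.

Here, however, the nearly empty plates show that the fish never met the intended exposure. Their good health says nothing about the skin barrier, and a wound would not supply the missing bacteria. The next run should therefore be the same immersion, with the live count restored to its intended value.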